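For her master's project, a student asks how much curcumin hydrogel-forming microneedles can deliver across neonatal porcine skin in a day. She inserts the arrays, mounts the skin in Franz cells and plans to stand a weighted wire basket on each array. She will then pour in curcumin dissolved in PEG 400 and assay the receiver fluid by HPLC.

1. How does curcumin come to appear in the receiver?

The inserted needles absorb water from the skin and become a gel through which curcumin can diffuse. PEG 400 causes almost no swelling. Each reading therefore reflects both permeation and whether the needles stayed in.

2. What should she change, and why?

She should abandon the baskets, which can let arrays rise before swelling and leave replicates with no delivery. Instead, she should attach the skin beneath a 0.5 mm spacer ring, which provides expansion room, and press the array in for 30 seconds on dental wax. A rigid open steel grid goes on next, followed by the donor. She clamps all the layers to the receiver, then adds about 1 mL of solution and seals the top.

3. How will she know that it worked?

The needles should finish swollen and lodged in the skin, with methylene blue marking every hole. The design has had little testing, so she should confirm this in a pilot and in every later cell.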